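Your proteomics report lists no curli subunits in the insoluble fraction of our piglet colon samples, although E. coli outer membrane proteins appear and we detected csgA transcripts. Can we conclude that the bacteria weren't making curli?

No. Curli fibers resist SDS, urea and trypsin, so a standard preparation can miss them while readily detecting outer membrane proteins. CsgA also yields few useful tryptic peptides, which host material can swamp. Equally, transcripts alone don't prove that fibers were made.

First confirm that the search database included your strain's CsgA and CsgB, and whether the preparation included formic acid. Curli in gut tissue can survive a single treatment, so if it had one or none, give the remaining SDS-washed pellet three rounds of 90% formic acid, freezing and lyophilization. The number needed for piglet samples is uncertain, so check release on a CsgA blot that includes the wells. Digest, ideally trying chymotrypsin on a second portion. Then run targeted mass spectrometry, with curliated cells titrated into control colon to estimate the detection limit.

If that is negative, immunostaining may reveal sparse patches. For now, report curli as "not detected," and keep any undigested pellet, since the fibers may still be there.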